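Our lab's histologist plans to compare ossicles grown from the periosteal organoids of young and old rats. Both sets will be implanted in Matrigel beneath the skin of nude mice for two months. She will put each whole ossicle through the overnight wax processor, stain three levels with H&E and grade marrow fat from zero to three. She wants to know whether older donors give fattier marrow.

Her grades could count spaces that are not fat cells. Such ossicles contain adipocyte-like holes that lack perilipin and Oil Red O staining. Leftover gel is likely but unconfirmed, and undetected lipid is still possible. The wax processor would permanently strip out any lipid, so she should first save part of each fixed ossicle, untouched by solvents, for frozen sections. She should run both stains on adjacent sections beside identically handled fatty marrow. Once that control works, she should compare ages using only vacuoles with perilipin rims and lipid.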